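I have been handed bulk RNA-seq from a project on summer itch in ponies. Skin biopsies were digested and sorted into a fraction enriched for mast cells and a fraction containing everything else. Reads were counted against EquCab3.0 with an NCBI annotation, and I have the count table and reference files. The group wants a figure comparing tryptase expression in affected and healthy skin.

First I need to know which row holds tryptase. In EquCab3.0, reportedly with NCBI release 103, it appears to be labelled RET. Bulk counts take their names from the annotation just as single-cell counts do, so searching for TPSAB1, TPSB2 and unnamed loci could miss an abundant transcript.

I will confirm that the enriched fraction expresses MS4A2, FCER1A and GATA2, then rank genes by fold change over the other fraction. Any biologically odd name near the top needs checking, starting with RET.

The protein matters most. I will extract it from our reference and align it with human tryptases. About 275 residues, high homology and a conserved catalytic histidine, aspartate and serine would indicate tryptase, whereas the real RET kinase has about 1,100 residues. The evidence for this reassignment is indirect, and our release may name the gene correctly, so I will not relabel before checking.

If it passes and tracks MS4A2 across libraries, I will plot that row as "tryptase (annotated as RET)" and fix the mapping before pathway analysis. I cannot claim to separate TPSAB1 from TPSB2.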